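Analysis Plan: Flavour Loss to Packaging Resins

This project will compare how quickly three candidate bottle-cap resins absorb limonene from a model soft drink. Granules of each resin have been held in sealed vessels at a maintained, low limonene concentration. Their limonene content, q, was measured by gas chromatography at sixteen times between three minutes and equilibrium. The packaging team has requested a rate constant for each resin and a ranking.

We will estimate each rate constant, k, with the initial diffusion transient modelled explicitly. Absorption runs fast while diffusion layers build up in a resin, and a single exponential anchored at zero can hide this by overstating k up to about tenfold. Unequal overstatement could reorder our candidates even if every fit looked good.

After confirming isotherm linearity, we will fit q = qe − (qe − q0)exp(−kt), with plateau qe and intercept q0 free and the origin excluded. Those values will initialize dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], solved numerically from q(0) = 0 with positive parameters. Several relaxation times τ will be tried, each with initial rate r0 ≈ q0/τ.

The transient estimate will be primary if it is stable across starts and removes systematic early residuals. If the transient is over by three minutes, we will use the free-intercept estimate. Indistinguishable models will be reported as a range. Since the approach has little independent validation, improved fit will not be treated as proof of mechanism.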